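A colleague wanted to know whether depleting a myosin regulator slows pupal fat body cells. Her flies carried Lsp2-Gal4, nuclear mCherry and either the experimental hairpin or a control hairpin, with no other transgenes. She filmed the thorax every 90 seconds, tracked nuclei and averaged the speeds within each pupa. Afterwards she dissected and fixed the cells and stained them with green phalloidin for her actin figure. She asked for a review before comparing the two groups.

Her comparison can go ahead as planned. A project that pairs actin pictures with migration speeds deserves a second look when the moving cells express an actin-binding reporter. With this driver in pupal fat body, Utrophin-GFP and GMA-GFP both alter speed, and GMA-GFP does so without the conspicuous actin defects of Utrophin-GFP. That is why LifeAct-GFP is preferred for live actin imaging in these cells.

Here, however, the actin label was applied after filming and fixation. Phalloidin does stabilize filaments, but it cannot affect movement that has already been recorded. Her tracks come from cells whose only label was nuclear, so she has no actin reporter to replace and no extra cross to make.

She should keep calculating speed as path length divided by duration and compare the groups with each pupa as one replicate. The fractional effect is the mean knockdown speed divided by the mean control speed, minus one, and it should be reported with a confidence interval. Body region and frame interval already match, so the analysis is sound.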